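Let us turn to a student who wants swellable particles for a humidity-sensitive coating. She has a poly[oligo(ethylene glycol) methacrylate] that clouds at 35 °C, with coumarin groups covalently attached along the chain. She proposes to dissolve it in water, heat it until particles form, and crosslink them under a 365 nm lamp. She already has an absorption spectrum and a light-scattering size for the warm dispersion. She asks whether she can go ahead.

Ask yourselves what has to be inside each particle for a crosslink to form. If she were joining acrylates with a small dithiol and an amine, she would need two separate small molecules in there. Heating that mixture in water can give neat little aggregates that fall apart in the cold, plausibly because the reagents mostly stay in the water. That is when we dissolve everything in tetrahydrofuran and drip it into hot water.

Now look at her coumarins. They are bonded to the chain, and light makes them dimerize with one another. Wherever the polymer goes, everything needed for the reaction goes too, and collapse only crowds the partners closer. So yes, she should go ahead in water.

First, she dissolves the polymer in cold deionized water, with half a milligram per milliliter as a sensible starting point. She adds no salt, since that encourages larger aggregates. Second, she heats the stirred solution quickly to well above its cloud point, say 60 °C, and confirms the particle size. Third, she irradiates it behind a shield, in a vessel that transmits the light, keeping it warm throughout so that the chains stay collapsed.

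Fourth, she withdraws samples and follows the coumarin absorption near 320 nm, which falls as dimers form. She reads them cool to reduce turbidity. The exposure depends on her lamp, so she continues until the change levels off.

Finally, she does the routine characterization, measuring size and scattering intensity warm, at 15 °C, and warm again. A network swells and then shrinks back. If the scattering instead drops to background, she should look at the light dose or the number of coumarins per chain. Once the particles survive that cycle, she can start on her coating.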